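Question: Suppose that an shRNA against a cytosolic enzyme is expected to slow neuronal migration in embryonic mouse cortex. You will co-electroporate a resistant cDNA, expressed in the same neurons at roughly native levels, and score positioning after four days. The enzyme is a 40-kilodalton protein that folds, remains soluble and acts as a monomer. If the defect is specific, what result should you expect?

Model answer: The design restores a single polypeptide, which can be inadequate when the working unit contains several. Added subunits may outrun the supply of a stabilising partner. This probably explains why ADAT3 corrects its own knockdown in cortex only when accompanied by ADAT2, and why its failure alone doesn't prove an off-target effect.

That problem requires a partner on which the protein depends. This enzyme is stable and active as a monomer, so each correctly folded copy is already a complete working unit.

Positioning should therefore return towards normal with the cDNA alone. Run the ordinary three groups: non-targeting control, knockdown with empty vector, and knockdown with resistant cDNA. Compare the rescue with both of the others. No second protein needs to be co-expressed.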